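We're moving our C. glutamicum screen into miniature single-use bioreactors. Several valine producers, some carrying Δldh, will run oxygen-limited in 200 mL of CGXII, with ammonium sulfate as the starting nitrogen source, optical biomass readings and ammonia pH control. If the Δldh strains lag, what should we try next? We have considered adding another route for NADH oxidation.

Before building anything, consider that you are comparing cells in a pared-down medium. What is left out can set a limit that gets attributed to the cells themselves. Retinal pigment cells in bare buffer show no nitric oxide response to red light, yet respond when given pyruvate, although the reason is uncertain.

Your strains may likewise be undersupplied, especially as those making less acid will be dosed with less ammonia. Their growth would read low, and you might drop your best producer.

In conventional oxygen-limited fermentors, urea can lift Δldh growth from roughly half the parent's to about equal. The mechanism is unsettled, and your vessels and product need their own check. Run replicate parent and mutant cultures with and without 5 g/L filter-sterilised urea, keeping stirring, gassing and volume identical. If the medium is responsible, the gap should close. Meanwhile, shortlist by valine per dry biomass, with an eye on absolute titre, and choose the winner in fed-batch after restoring growth.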